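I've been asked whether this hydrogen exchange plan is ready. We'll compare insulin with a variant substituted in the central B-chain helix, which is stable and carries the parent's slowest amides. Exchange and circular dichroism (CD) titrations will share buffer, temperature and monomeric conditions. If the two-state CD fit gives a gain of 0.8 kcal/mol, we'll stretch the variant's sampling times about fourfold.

We're taking a number from an all-or-none model and using it to predict a different measurement. If that imposed structure is wrong, the fitted energy can soak up something unrelated to core opening. That is probably why anchoring a floppy helix can shift a CD curve substantially while hardly slowing the core amides, leaving larger effects near the modification.

But that requires the change to act on a segment that comes undone separately from the core. Where is ours? In a stable helix, among the very amides we'll follow. The added stability belongs to the structure whose opening controls their exchange, and for substitutions in insulin's stable helices the two methods are reported to agree.

Near room temperature, exp(0.8/0.59) is about four. I'll approve the schedule as written.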